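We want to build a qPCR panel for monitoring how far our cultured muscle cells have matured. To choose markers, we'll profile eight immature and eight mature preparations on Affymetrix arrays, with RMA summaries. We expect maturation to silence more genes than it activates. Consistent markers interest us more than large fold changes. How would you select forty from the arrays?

Selecting for consistency favours anything systematic, including errors introduced by processing. Your two states also differ mostly in one direction, and normalizing such samples to a common shape probably leaves a reproducible distortion that varies with signal strength.

A gene that never changes could thus sit slightly higher in every mature preparation and rank as an excellent marker. It would then fail by qPCR, which doesn't share the arrays' distortion. Intensity-dependent skew can outlast RMA and be responsible for most of a long list of small, significant differences, so look for it before ranking anything.

Make M-versus-A plots of mature against immature means, and of each array against a reference averaged from the middle half of each probe set's values. If the clouds slope or curl, set aside control probe sets and derive a single invariant set from all sixteen arrays. Four equal rounds of removing the highest rank variances, re-ranking as you go, should leave 5,000. Fit lowess to those for each array, span 0.25, and subtract the curve from all its log2 values. Verify that the clouds now follow zero, and choose your forty from genes that are significant after correction.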